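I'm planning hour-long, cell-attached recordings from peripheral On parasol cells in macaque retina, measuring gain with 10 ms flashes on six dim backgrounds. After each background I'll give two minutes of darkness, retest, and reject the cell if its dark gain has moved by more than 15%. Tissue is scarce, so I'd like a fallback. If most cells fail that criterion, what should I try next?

Look first at what precedes each check. Your first follows long darkness, while every other follows a spell of light. Living tissue often retains a state after the conditions that produced it have gone, so repeating a test needn't repeat its result. Nematodes reared at 24°C, for instance, largely fail to make the big gonad stress granules that the same heat shock induces in worms reared at 20°C, possibly because they have acclimated.

Your backgrounds are the equivalent of that warm upbringing. In these cells, a circuit nonlinearity holds down weak responses in darkness, and it appears to loosen after exposure, even with negligible bleaching. Later dark gains can come out high, so you could be discarding perfectly stable cells.

I would change the check now. Dark gain varies with flash strength, sits a little below the peak and depends too much on history to measure drift. A few extra dark minutes may not help, since the recovery time isn't well known.

Take all your dark data first, at several flash strengths. Then go straight to about 0.05 isomerizations per rod per second, where weak responses scale linearly. Return there after each background with the same flashes, let gain plateau, and exclude stretches where it shifts persistently beyond its trial-to-trial uncertainty.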